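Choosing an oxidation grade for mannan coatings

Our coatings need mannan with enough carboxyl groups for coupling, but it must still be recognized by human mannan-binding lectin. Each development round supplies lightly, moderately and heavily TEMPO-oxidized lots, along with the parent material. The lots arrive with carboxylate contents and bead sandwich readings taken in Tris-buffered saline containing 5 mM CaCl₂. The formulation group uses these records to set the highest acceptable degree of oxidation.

Do not set the limit from these readings alone. Standard 5 mM calcium can understate binding to carboxylated mannan relative to its parent, so you could blame oxidation for a loss that is partly reversible.

1. Prepare 20 mM Tris, 150 mM NaCl and 0.1% Tween-20, pH 7.4, with 5, 30 and 100 mM CaCl₂. Do this even though calcium far exceeds the carboxylates, because that excess only rules out bulk depletion.
2. Titrate every lot and the parent in each buffer, twofold from 100 ng/mL. Continue well below 3 ng/mL, where the parent may still saturate the readout. Keep calcium constant through capture, washing and detection so that each curve represents one condition.
3. Include blanks at each level to catch background changes. Confirm that EDTA in excess of calcium abolishes binding.
4. Calculate R = oxidized concentration ÷ parent concentration at the same unsaturated, blank-corrected signal. If R falls while the parent curve stays put, part of the deficit depends on the buffer.
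5. Judge each lot at the lowest calcium level where R plateaus, adding levels as needed. This step matters most, because only that gap is beyond calcium's reach. Expect incomplete recovery and larger losses with heavier oxidation. Report every level, as no general correction factor exists.
6. Compare 30 mM calcium against 5 mM calcium plus 75 mM extra NaCl, which matches ionic strength. The mechanism is unsettled, and equal recovery suggests general charge screening.
7. Check molar mass by size-exclusion chromatography with light scattering before citing fragmentation. An altered elution profile does not prove shortening.
8. For coatings intended for physiological use, also measure near 1.2 mM free calcium and base acceptance on that result, because high calcium is diagnostic.

State the calcium level beside the final limit. The signal combines capture and detection, so do not call it affinity per residue.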